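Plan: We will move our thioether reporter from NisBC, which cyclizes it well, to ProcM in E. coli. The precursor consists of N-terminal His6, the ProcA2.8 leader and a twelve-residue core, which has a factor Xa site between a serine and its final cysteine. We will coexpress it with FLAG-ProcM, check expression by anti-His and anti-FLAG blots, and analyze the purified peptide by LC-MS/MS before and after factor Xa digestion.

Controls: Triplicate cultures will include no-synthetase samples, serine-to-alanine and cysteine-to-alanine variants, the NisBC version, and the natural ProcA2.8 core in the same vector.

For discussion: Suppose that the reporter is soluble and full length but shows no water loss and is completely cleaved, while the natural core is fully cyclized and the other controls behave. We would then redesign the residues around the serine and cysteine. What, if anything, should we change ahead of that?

The fully cyclized natural core tells us most of what we need. It shares the vector, His6 tag, leader and host with our reporter, so it shows that FLAG-ProcM is active under our conditions and recognizes the tagged leader. That leaves little reason to suspect enzyme folding, zinc loading or ATP supply, or to change the induction. A soluble, full-length reporter also rules out aggregation and truncation as explanations for the material we analyzed.

We could worry that the assay is missing a ring, since thioether formation itself does not change the mass. But the serine must first lose water, and we would see no such loss. Complete cleavage by factor Xa into separate fragments agrees with that, and the NisBC version shows that our workflow can detect a ring in this reporter. An oxidized or otherwise blocked cysteine could prevent ring closure, but would be expected to leave a dehydrated peptide. A reaction stalled at phosphoserine, or a dehydroalanine captured by glutathione, would add mass and be apparent in the LC-MS data we are already collecting.

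Success with NisBC does not make the ProcM result suspicious. NisB activates serine by glutamylation, whereas ProcM uses phosphorylation in an unrelated active site, so they need not accept the same sequences. ProcM handles many natural cores, but that does not mean it will dehydrate any serine in any setting. Here the charged factor Xa site, the serine's immediate neighbors or its position relative to the leader could each make it a poor substrate. All of these are features of the core, and making core variants is how we would tell them apart.

We can therefore be fairly confident that this outcome would mean ProcM fails to dehydrate the serine in this particular core. We would be much less sure which residues are responsible, and we would have learned nothing yet about whether ProcM can close the ring, because that step has had no substrate. The serine's surroundings are thus the likeliest place for an early gain, with water loss as the first sign of progress.

We don't need to change anything ahead of that. We should run the experiment as planned and, if we get this result, go straight on to the redesign.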